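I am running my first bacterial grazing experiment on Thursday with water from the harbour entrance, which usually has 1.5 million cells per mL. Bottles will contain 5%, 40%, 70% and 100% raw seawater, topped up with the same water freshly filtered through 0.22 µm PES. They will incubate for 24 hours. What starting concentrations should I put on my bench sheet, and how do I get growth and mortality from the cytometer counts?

Write down about 0.25, 0.71, 1.10 and 1.50 million cells per mL. These allow for the roughly 12% of coastal prokaryotes that slip through PES:

Start = raw count × [D + (1 − D) × 0.12], where D is the raw-water fraction.

Your 5% bottle will hold over three times what simple proportion predicts. Overlooking that would add about 1.2 per day to its growth rate and inflate mortality too.

Passage of 9-15% is a provisional expectation, so on Thursday replace 0.12 with your filtrate count divided by your raw count, taken at your working filtration volume. Make sure the threshold admits faint cells, and do not treat filtrate as a blank.

Count all bottles immediately after mixing and again at the end. Plot ln(final/initial) per day against D. Growth is the intercept and grazing mortality is minus the slope.

Add a filtrate-only bottle to follow regrowth. The cells that pass are unusually small and richer in groups such as Pelagibacterales, so your most dilute bottle will also hold a different community.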